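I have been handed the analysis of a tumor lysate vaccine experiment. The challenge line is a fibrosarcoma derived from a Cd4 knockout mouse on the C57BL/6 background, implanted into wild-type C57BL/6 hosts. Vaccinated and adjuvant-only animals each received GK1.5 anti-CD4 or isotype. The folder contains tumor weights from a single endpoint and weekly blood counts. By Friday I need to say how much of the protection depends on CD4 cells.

A depleting antibody can act on any cell displaying its target, so tumor weights can reflect effects on the graft as well as on the host. That matters when a tumor expresses CD4, because direct suppression can disguise lost immunity. Being a fibrosarcoma would not rule it out. This line, however, came from a Cd4 knockout and cannot make the protein. GK1.5 has no target on it, and I can analyze the experiment as designed.

I will confirm from the blood counts that depletion lasted, and check that the depleted adjuvant-only mice had tumors well above the smallest weight we can measure. Then I will log the weights and average them by group.

Protection is the adjuvant-only mean minus the vaccinated mean, calculated separately for each antibody. My answer is protection with isotype minus protection with GK1.5, reported with a confidence interval. A clearly positive value means that CD4 cells contribute. A narrow interval around zero means that they made little net contribution during the period of depletion.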